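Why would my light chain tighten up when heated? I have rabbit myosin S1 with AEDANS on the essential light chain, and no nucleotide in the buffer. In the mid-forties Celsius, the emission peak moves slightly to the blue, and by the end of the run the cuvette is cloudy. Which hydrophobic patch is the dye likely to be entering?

It may just be settling against the light chain itself after that chain comes off. The labelled chain can peak at around 490 nm on the head and several nanometres lower on its own, so dissociation need not give the red shift people expect.

That difference rests on few spectra, so check yours. Excite at 365 nm and scan unheated S1 and free labelled chain in identical buffer. This is the measurement that matters most. If the two overlap, release alone won't account for your result. If the free chain is bluer, heat it while following I450/I535. A trace without a step suggests that the S1 signal comes from release as the regulatory domain melts.

Cloudiness doesn't show that the dye is in the aggregates. Take samples along the ramp, cool them, spin for 20 minutes at 140,000 g and put the supernatants on a gel. Light chain left in solution once the heavy chain has gone supports release. Don't be surprised to recover only about half, since aggregates may trap some. The gel also can't give a precise release temperature, because pelleting depends on aggregation.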